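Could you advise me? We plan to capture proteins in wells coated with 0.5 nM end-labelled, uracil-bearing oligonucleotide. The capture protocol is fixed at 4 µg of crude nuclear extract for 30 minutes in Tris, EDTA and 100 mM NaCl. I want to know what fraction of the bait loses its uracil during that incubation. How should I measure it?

You have a complex mixture acting on very little substrate, and a mixture's other ingredients can hold a reaction back, much as faecal inhibitors hide parasite DNA from PCR. Above about 0.5 µg of nuclear extract, uracil excision is suppressed, probably by proteins covering the DNA. That misleads anyone who infers enzyme content from cleavage, and they need competitor DNA.

You, however, want the bait's actual fate, and any protection is part of that answer. Run the capture incubation unchanged, without competitor, then wash, treat with alkali and read the retained label. Compare with buffer-only wells, and use lesion-free bait to correct for nonspecific loss.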